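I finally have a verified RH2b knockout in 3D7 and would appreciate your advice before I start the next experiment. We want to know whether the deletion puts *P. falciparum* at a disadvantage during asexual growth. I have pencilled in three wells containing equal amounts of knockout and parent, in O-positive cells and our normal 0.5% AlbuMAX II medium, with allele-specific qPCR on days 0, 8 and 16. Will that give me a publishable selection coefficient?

The ratios you will measure arise from repeated rounds of merozoites leaving one red cell and invading another, with any difference between the lines compounding every 48 hours. All of this happens in the medium, and the supplement can change how much a missing ligand matters. A cost close to the noise in AlbuMAX can be many times larger in human serum, so your three wells could agree perfectly and still miss it.

Start by dividing one batch of RPMI 1640 containing HEPES, glutamine and hypoxanthine. Give one part your usual AlbuMAX and the other 10% non-immune human serum compatible with your cells. These two arms must run concurrently, with fixed supplement lots and identical erythrocytes and handling. A half-and-half mixture makes a useful third arm, since an intermediate cost there points to the supplement.

Next, keep knockout and parent apart for four days in each medium. Those two cycles limit transient effects of the changeover.

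Combine synchronized rings 1:1 in three wells per medium, each holding 5 mL at 5% hematocrit and 1% parasitemia. Change the medium daily and cut back to 1% regularly. Sample on day 0 and every second day through day 16. On your original schedule, a steep decline might leave only two usable points.

Validate the qPCR against DNA mixed in known proportions, and exclude anything beyond its quantifiable range. For each well, fit a line to ln[p/(1−p)] versus cycle, where p is the knockout proportion. Your coefficient is s = −slope. Publish s with its standard error for each medium, together with a test of the cycle-by-medium interaction.

Finally, repeat with another serum pool and blood donor, taking a second clone or complemented line through both media. Evidence for this effect covers few ligands, and RH2b may show no difference or even suffer more in AlbuMAX. Close agreement would justify using AlbuMAX afterwards, though neither arm measures fitness in patients.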